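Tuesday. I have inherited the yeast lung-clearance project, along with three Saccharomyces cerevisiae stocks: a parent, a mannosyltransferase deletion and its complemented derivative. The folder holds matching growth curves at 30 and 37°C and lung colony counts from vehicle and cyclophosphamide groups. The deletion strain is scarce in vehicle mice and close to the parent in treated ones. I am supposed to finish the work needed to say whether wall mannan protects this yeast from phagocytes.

Those curves don't cover what the yeast experiences. Mice run near 36.5°C by day and approach 38°C at night, and a wall mutant could fail within that last degree. Cyclophosphamide can also cool mice by roughly 1°C. I could get these very counts without phagocytes favoring either strain.

First I'll grow all three stocks at 30, 36, 37, 38 and 39°C. I want liquid curves and agar dilution spots, since the severity may differ. I'll put a calibrated probe in medium-filled central and edge wells and aim for ±0.2°C, because a cool incubator could hide everything.

From at least three independent runs, I'll divide mutant growth rate by parent growth rate at each temperature. That allows for the parent slowing too. If the ratio drops, I'll locate the drop in half-degree steps and check that complementation repairs it.

Next I need core temperatures from both mouse groups, in light and dark phases, before dosing and throughout. Afternoon readings would miss the peak. A worse growth ratio at vehicle temperatures than at treated ones would make me suspect confounding. Steady relative growth and viability across that range would make cooling unlikely.

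I'll calculate each group's deficit as mean log10 parent burden minus mean log10 mutant burden. Both explanations shrink it, though, so a significant strain-by-treatment interaction won't choose between them.

The deciding experiment is to warm treated mice until their core temperatures track the controls. If the deficit returns, that supports a thermal cause. If rescue holds, I have evidence for immunity or some other drug effect. Targeted phagocyte depletion is an alternative, provided I verify that it works and leaves temperature unchanged.

I shouldn't assume cooling wins. The evidence for it is sparse and indirect, and both mechanisms could contribute. The phagocyte claim waits until I have these measurements.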